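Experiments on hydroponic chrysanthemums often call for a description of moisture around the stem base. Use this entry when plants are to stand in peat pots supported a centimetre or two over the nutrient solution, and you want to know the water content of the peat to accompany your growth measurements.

The usual practice is to average a few pots, or simply call them dry because they clear the liquid. Both hide a range that can run from under 30% water just after transplanting to over 70% where roots bundle across the gap. This is known for 'Euro' in 5 cm compressed peat cubes over stirred solution at 75–95% humidity, and is worth checking in other setups.

1. Write down the gap, pot height and transplanting date, so that readings can be compared fairly.
2. View the roots with the pots undisturbed, as raising them can draw roots together.
3. Label each pot as unconnected, connected by separate roots, or connected by a continuous wet bundle. Treat the last group as wet, without presuming that the second is dry.
4. Sample spares from each group shortly after transplanting and once established, because connections take days to form.
5. Oven-dry them and calculate 100 × grams lost / pot volume in cubic centimetres, which gives percent water by volume.
6. Compare plant weights between groups, since good average growth can conceal unevenness.
7. Present each group's share of pots, water content and days since transplanting on its own row.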